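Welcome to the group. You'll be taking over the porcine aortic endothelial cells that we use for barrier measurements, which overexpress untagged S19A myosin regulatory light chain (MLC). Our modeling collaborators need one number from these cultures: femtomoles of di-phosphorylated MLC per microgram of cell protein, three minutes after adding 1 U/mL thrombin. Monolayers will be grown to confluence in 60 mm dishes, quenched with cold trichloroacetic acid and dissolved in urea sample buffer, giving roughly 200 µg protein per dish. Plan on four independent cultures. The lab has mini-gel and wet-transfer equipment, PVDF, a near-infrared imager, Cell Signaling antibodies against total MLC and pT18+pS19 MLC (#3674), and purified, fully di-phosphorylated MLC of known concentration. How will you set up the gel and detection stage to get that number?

The obvious setup is an ordinary SDS gel, probed with #3674 and calibrated against the purified standard. That works only if all the signal at the MLC position comes from di-phosphorylated protein. The S19A construct cannot be phosphorylated at residue 19, but it retains Thr18, which thrombin-activated kinases can phosphorylate. It could therefore supply a large pool of Thr18 mono-phosphorylated MLC, normally a scarce species. An antibody raised against the double site may recognize that form, and overexpression could make even weak recognition significant. Being untagged, the mutant would run with endogenous MLC, and the pure standard would not reveal the error.

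Normalizing to total MLC would not help, because that antibody also counts the mutant and the requested denominator is cell protein. The forms need separating before detection. A urea/glycerol gel could do this, but urea can generate cyanate, and the resulting carbamylation mimics phosphate charge shifts. Phos-tag SDS gels are less vulnerable to that and fit the existing equipment. Trichloroacetic acid can disturb migration, but routine pellet washing removes it, and 200 µg per dish leaves ample material.

Use Phos-tag SDS mini-gels, loading known micrograms of each of the four cultures, measured with a urea-compatible assay and supplemented with SDS loading buffer. Run a dilution series of the di-phosphorylated standard in the same buffer on each gel, bracketing the samples within the linear range. Soak the gels in EDTA before wet transfer to PVDF, since the metal complex otherwise hinders phosphoprotein transfer. Detect with #3674 and a near-infrared secondary, integrate only the band that migrates with the standard, and divide the interpolated femtomoles by micrograms loaded, reporting the mean and standard deviation.

Cross-reactivity remains an inferred risk, but confidence in this design is high because it separates out the mono-phosphorylated mutant whether or not the antibody binds it.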